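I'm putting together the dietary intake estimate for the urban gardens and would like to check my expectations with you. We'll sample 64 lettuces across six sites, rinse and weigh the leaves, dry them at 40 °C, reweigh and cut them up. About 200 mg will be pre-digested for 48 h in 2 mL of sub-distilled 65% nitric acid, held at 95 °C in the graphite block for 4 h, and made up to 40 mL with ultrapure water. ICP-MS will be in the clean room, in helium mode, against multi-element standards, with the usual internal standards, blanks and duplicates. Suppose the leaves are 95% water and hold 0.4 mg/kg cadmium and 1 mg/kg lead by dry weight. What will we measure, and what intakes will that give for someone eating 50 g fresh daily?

Let's start with the digest. A 200 mg portion holds 80 ng of cadmium and 200 ng of lead, which in 40 mL gives 2 and 5 µg/L. Both are far above normal clean-room blanks and ICP-MS detection limits.

Would we lose any on the way? Neither metal is volatile under these conditions, and that long nitric acid treatment should release essentially all of both from leaf tissue. A little silica may remain, but in rinsed lettuce it should hold too little metal to affect an intake estimate.

At 95% water, the fresh concentrations are one twentieth of the dry ones, so 0.02 mg/kg for cadmium and 0.05 mg/kg for lead. Equivalently, a 50 g serving contains 2.5 g of dry matter.

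So expect readings of about 2 µg/L cadmium and 5 µg/L lead, which convert back to 0.4 and 1 mg/kg dry weight. Daily intakes will be about 1 µg of cadmium and 2.5 µg of lead.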